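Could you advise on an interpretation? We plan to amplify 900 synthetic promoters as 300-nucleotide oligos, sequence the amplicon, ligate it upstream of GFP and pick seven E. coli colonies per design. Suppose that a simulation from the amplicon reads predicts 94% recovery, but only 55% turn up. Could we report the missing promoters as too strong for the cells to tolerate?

Your argument compares a mixture counted before a recovery step with what emerges afterwards. Such steps favour some sequences over others, so a plentiful member can vanish for reasons unrelated to the property under study. An early microRNA counting panel, for example, can miss the dominant microRNA of induced neurons. Nobody knows why, and its silence says nothing about the cells.

Here, ligation, transformation and plating all lie between your reads and your colonies. Your expected recovery is probably too high, and you could label hundreds of harmless promoters intolerable.

Cloning can badly skew even a balanced pool of equal-length oligos, for reasons still unresolved. Amplicon simulations are best cases that may overshoot by roughly 10 to 45 percentage points, enough to cover your whole gap. Before picking, scrape plates bearing many more colonies than you intend to pick, sequence their plasmids with minimal amplification, and forecast from those frequencies. Keep other plates from that transformation for picking. Extra colonies will rarely supply the depleted promoters, so remake those as a smaller pool, and test them individually before attributing any loss to their strength.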